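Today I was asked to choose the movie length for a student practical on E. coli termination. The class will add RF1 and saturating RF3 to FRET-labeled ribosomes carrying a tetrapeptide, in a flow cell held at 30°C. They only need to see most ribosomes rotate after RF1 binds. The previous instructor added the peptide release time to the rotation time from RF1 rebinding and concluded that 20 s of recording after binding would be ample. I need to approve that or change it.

My one concern with that sum is that it leaves out the activation step that ribosomes undergo on first termination and skip on rebinding. At 20°C this takes around 30 s for so short a peptide, whatever the RF3 level, and the movies would end too soon. But our flow cell is at 30°C, where activation takes under a second and the whole wait is about 1 s. The estimate is therefore good enough for choosing a movie length. I will approve the 20 s recording as written.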